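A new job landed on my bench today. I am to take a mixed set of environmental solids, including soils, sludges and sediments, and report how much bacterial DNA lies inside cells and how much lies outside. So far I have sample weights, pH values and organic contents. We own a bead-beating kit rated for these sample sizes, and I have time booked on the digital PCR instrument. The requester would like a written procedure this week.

Solids bring attached cells into a lysis tube, but they can also take away more DNA than those cells bring, even at 200 mg. So I cannot simply beat everything and assume that is most complete.

For sediments, my default will be cells only. I'll wash gently in 0.12 M sodium phosphate, pH 8 (800 µL with 50 mg of acid-washed polyvinylpolypyrrolidone, then 400 µL twice), dropping the grains each time with 10 cold minutes at 500×g. Thirty cold minutes at 10,000×g will split the pooled washes into cells and extracellular DNA.

Soils and sludges will get their solids back for lysis, after phosphate-buffered saline washes with 5 mM EDTA, then 0.125% trypsin followed by inhibitor.

The evidence is thin and other labs' experience is uneven, so each matrix needs a replicated check. I'll add distinguishable gram-positive cells, gram-negative cells and naked DNA (around 10^7 copies each), wait 15 minutes, and extract pellet, solids and both in matching buffers. If adding solids lowers recovered copies, they stay separate. I also need crossover and native 16S comparisons, since spikes probably wash off too easily.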